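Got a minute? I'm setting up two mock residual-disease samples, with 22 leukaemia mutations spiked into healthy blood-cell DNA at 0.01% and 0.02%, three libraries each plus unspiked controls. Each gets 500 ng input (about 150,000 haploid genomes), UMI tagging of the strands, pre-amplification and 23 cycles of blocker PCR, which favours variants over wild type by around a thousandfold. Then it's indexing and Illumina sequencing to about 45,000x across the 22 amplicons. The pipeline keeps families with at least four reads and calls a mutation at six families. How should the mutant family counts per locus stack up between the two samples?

I'll count molecules first. With 150,000 haploid genomes, 0.01% gives about 15 mutant duplexes per locus and 0.02% gives about 30. Tagging strands separately makes the ceilings roughly 30 and 60 families, before losses.

The depth gives me pause, because 45,000 reads is far fewer than the 300,000 input strands. Ordinary UMI sequencing relies on reading the whole population several times over, since mutant and wild-type molecules compete equally for reads. On that basis, I'd almost never get a four-read family. But this library has been enriched. A thousandfold advantage lifts 0.01% to about 9% of reads and 0.02% to about 17%. Taking 45,000x as the depth per amplicon, that means roughly 4,000 and 7,500 mutant reads, or over a hundred per family in both samples. Enrichment or coverage would have to fall more than tenfold before I lost many families, so only an unusually poor locus should suffer.

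Could the blocker PCR flatten the difference? It compresses read fractions as they rise, but the tags go on beforehand, so amplification changes family size while the number of genuine families still follows the input. UMI counting also assumes intact, amplifiable templates, and blood-cell DNA should provide them. Incomplete tagging should reduce both samples by about the same factor.

So I expect about twice as many mutant families per locus at 0.02% as at 0.01%. If recovery is around half, that is roughly 15 versus 30, with unspiked controls at or near zero. Sampling so few molecules gives roughly 25 to 35% scatter in the lower sample, so individual ratios will wander and an occasional low-yield locus may miss six families. Nearly all loci should be called in both, and totals across loci and libraries should sit close to 2:1.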